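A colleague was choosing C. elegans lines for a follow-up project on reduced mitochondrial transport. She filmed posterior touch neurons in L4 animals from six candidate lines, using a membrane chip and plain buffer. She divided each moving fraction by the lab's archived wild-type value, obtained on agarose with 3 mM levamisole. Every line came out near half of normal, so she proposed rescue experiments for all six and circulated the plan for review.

This shortlist could send six normal lines into rescue experiments. Levamisole raises the moving fraction about twofold, so even untreated wild types should score near half the archived value. Ranking by anterograde speed would mislead in reverse, because the drug slows the reference. Before ordering constructs, film wild-type L4s alongside the candidates, all drug-free, with matching pressure and scoring. Compare per-animal fractions by ANOVA with corrected pairwise tests. The twofold figure is not widely established, so check it by adding a levamisole-treated wild-type group in the chip.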